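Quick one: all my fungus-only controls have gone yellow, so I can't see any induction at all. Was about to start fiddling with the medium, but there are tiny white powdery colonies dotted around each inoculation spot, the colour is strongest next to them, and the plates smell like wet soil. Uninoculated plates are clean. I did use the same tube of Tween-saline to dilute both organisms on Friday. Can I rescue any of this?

You can probably rescue the strains, but the experiment needs repeating, so leave the medium alone. White powdery colonies and a wet soil smell point to Streptomyces or a relative, most likely carried over in the shared Tween-saline. If your partner organism is an actinomycete, your controls have become co-cultures. The stronger yellow beside those colonies is encouraging, as it suggests the induction works.

To find the source, plate these on your usual medium and on ISP2, alongside the partner for comparison, and allow three to seven days at 28 °C:

- Spread 100 µL of Friday's Tween-saline. Matching colonies implicate the tube, which you should then discard.
- Streak the fungal stock from before dilution. Colonies here mean the stock needs cleaning, and any dipped into on Friday is suspect.
- Spread 100 µL of fresh diluent using your usual pipette. Growth here points to the pipette, tips or handling.

You can start the repeat at the same time from an untouched fungal stock. Use separate single-use aliquots of diluent and filter tips, and finish and seal the fungus-only plates before opening the bacterium. Avoid subculturing from the yellow plates if you can, since dry actinomycete spores spread easily.

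If those plates are your only source, transfer hyphal tips from a margin far from the white colonies onto agar with chloramphenicol and streptomycin, each at about 50 µg/mL. Follow with a single-spore isolation, then check purity on antibiotic-free agar for a week before freezing a new stock.

Before binning anything, photograph the plates and streak out a white colony. If it differs from your partner strain, you may have found another inducer. The yellow agar is also handy for practising your extraction, though the pigment could come from either organism.

Only if demonstrably clean controls still turn yellow would I look at the medium batch, light or culture age.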